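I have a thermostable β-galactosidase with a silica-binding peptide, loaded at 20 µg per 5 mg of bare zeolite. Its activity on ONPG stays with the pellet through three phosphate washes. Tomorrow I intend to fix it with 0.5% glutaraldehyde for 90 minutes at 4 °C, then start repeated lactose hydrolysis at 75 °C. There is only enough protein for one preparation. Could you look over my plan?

Activity that survives buffer washes may still be reversibly bound. Bare zeolite has no amines, so permanent retention needs links between proteins, and brief, cold treatment at 0.5% can leave about half the enzyme removable.

Use 10%, although it is not a proven optimum. Resuspend each 5 mg pellet in 40 µL of 25% glutaraldehyde plus 60 µL of pH 6 phosphate, keeping your time and temperature. Wash, then challenge an aliquot with 1 M betaine, pH 6, for three five-minute rounds. Its eluates should be inactive, while a reserved uncrosslinked sample should release enzyme.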